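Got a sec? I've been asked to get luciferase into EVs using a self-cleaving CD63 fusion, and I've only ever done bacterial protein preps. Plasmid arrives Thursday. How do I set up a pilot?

Start with a small HEK293T transfection and ask whether the medium contains luciferase protected by a membrane. Get a growing culture and hood training from a colleague now. Check which luciferase you have, since NanoLuc and firefly need different substrates, and that it sits on a cytosolic end of CD63. On Thursday, transform the plasmid for an endotoxin-free midiprep, aiming to transfect next week.

Grow cells in DMEM with 10% FBS at 37 °C and 5% CO2. Use two 10 cm dishes each for the fusion, unanchored luciferase and mock transfection. At about 70% confluence, add 10 µg DNA complexed with 30 µg PEI per dish. The next morning, rinse gently, because these cells detach easily, and add 10 mL Opti-MEM. Collect the medium 48 hours later, and save the cells for lysate. If your linker is the NS3 protease (TimeSTAMP), leave out its inhibitor asunaprevir throughout, since some cargo loads without it and EVs made with it can stay uncleaved even after washing.

Spin at 300 g for 5 minutes and 2,000 g for 15 minutes, then filter at 0.45 µm. Concentrate to 0.5 mL in a 100 kDa centrifugal filter and run an EV size exclusion column in PBS, assaying every fraction. As in ordinary gel filtration, vesicles emerge near the void and free enzyme later. Without a column, pellet at 100,000 g for 90 minutes and wash once, marking the tube because the pellet will probably be invisible.

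Split the EVs into untreated, proteinase K, and proteinase K plus 0.1% Triton X-100 samples. Try 100 µg/mL protease for 30 minutes at 37 °C, stop with PMSF, and equalize detergent before reading in a white plate. Digest free luciferase alongside to confirm that the protease works. Success is signal that survives unless detergent is present, well above the unanchored control.

Finally, blot lysate and EVs for luciferase and an EV marker such as syntenin. Look for a luciferase-sized band in the EVs, because the uncleaved fusion glows too. If little is cleaved, change the production conditions or linker, as warming purified EVs may release no more.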